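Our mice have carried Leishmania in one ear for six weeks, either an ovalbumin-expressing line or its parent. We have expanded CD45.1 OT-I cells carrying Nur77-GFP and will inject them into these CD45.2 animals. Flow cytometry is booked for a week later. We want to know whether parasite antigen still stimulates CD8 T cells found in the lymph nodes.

Consider how each possible signal arises. GFP at harvest is whatever remains from culture, plus whatever antigen induced, plus any induction by the infection itself, all reduced by decay and division. After a week, these contributions can add up to the same brightness with or without ovalbumin.

A division dye instead halves at each division and is never replenished, so it preserves a response that has ended. Load the expanded cells with CellTrace Violet just before injection. At harvest, gate on CD45.1 and define complete dilution using unlabelled host CD8 cells:

F = 100 × fully diluted donors / all donors.

Culture and inflammation drive division in both infections, but only one supplies ovalbumin. The antigen effect for each node type is therefore:

D = mean F(ovalbumin) − mean F(parent).

Let a reproducibly positive D decide, with experiment as a block. Distant nodes cannot supply the baseline, since cells recirculate and antigen may outlast parasites.

Evidence for the reporter's failure comes from one Toxoplasma model, so check whether GFP separates your two infections before using it.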